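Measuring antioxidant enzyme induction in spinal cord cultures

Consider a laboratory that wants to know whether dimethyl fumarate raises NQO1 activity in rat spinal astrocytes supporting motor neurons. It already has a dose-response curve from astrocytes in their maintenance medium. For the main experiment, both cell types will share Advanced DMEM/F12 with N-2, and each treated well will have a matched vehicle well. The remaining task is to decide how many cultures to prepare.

An effect size measured in one medium may not carry over to another. In human astrocytes, Advanced DMEM/F12-based medium can raise basal Nrf2 activity without neurons, cAMP or GDNF, and in co-culture Keap1-directed drugs can give no induction at all. Matched controls hide this because they are elevated too. The evidence is limited to small experiments on human cells, so rat cells need a direct check.

Plate astrocytes alone, at co-culture density, in maintenance medium, the intended medium and Neurobasal with B-27, matching the planned exposure time. Apply vehicle or 40 µM dimethyl fumarate for about 30 hours, and measure NQO1 within the linear range. For each medium, calculate two ratios:

B = vehicle activity / vehicle activity in maintenance medium

F = treated activity / vehicle activity

High B with F near 1 suggests saturation, which replication cannot overcome. Verify that Nrf2 siRNA removes the rise while non-targeting siRNA does not. Replace the basal medium before altering supplements, trying Neurobasal with B-27 first. Once B is near 1 and F is preserved, confirm neuronal differentiation and induction in co-culture, and size the experiment from that effect and its variance.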